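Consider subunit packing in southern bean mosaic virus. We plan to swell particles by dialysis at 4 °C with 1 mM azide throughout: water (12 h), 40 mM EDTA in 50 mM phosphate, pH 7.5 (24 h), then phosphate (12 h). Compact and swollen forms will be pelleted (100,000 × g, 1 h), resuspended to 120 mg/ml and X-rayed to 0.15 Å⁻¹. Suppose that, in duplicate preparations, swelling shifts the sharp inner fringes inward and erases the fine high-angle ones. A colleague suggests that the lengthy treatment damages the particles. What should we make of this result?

The first question is whether the treatment can produce uniform swelling. A particle of about 6.6 MDa holds roughly 200 divalent ions, so even 10 mg/ml virus contributes only about 0.3 mM, against 40 mM EDTA. Dialysis equilibrates within hours, and the final phosphate supplies no calcium to reverse the change. Incomplete swelling is therefore unlikely.

Damage is a fair concern because swollen particles are more vulnerable to proteases and high salt. However, two days at 4 °C with azide and moderate ionic strength is mild for purified virus. To erase the fine fringes, breakage would have to affect most particles, and the resulting fragments and irregular shells would also fill in the inner minima. Those fringes remain sharp. Pelleting further favours whole particles, at roughly 100 S, over free subunits. Hidden nicks remain possible, but wholesale disruption does not fit.

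Crowding could also distort the pattern. At 120 mg/ml, particles about 30 nm across occupy roughly 15–20% of the volume and lie about 45 nm apart. Their interference mainly affects the lowest angles and cannot erase the outer fringes. By contrast, variations of only several ångströms in subunit position or shell radius can damp fine fringes while barely blurring the inner ones.

The result is best read as real swelling into larger, still intact shells whose subunits are less precisely ordered. The fractional expansion follows from the ratio of corresponding fringe positions, although the data do not specify a new packing arrangement. Recovery of the compact pattern after restoring calcium and lowering the pH would strengthen this reading, but nothing observed calls for damage as the explanation.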